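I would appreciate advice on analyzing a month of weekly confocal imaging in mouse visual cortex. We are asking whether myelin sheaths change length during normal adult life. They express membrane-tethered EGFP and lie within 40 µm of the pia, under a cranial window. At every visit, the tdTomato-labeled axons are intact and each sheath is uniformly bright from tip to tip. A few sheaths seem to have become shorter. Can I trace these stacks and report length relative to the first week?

A hurried verdict that your shorter sheaths are a confocal artifact would throw away usable data. That worry belongs to sheaths that have lost their axons. They can become bright pieces joined by dim membrane that confocal imaging may miss, so measuring them calls for two-photon excitation. Your axons are intact, and your superficial sheaths stay evenly bright at every visit. The cause of that error is absent, and confocal is suitable.

Go ahead with the stacks you have.

1. Select sheaths that run roughly parallel to the pia and have both tips inside the volume. Steeply tilted sheaths look too short in projection. Make the selection from the first week's images, so that later changes do not influence it.
2. Trace each selected sheath along its center from one tip to the other, using the calibrated pixel size. Save this as its baseline.
3. Match every later stack to the first using neighboring features, such as cell bodies and axon branches. This confirms that you are following the same sheath and shows which end has moved.
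4. Retrace on a shallow projection, about eight slices deep. Confirm the tips in the individual slices, particularly where another sheath crosses or ends nearby.
5. Apply the same definition of an endpoint on every date. Since your sheaths are continuous, the distance along the trace is the whole measurement.
6. Express each result as 100 × current length / baseline length. Values below 100 indicate shortening, and values above 100 indicate extension.
7. Trace a subset again without looking at the dates or your earlier lines. The disagreement tells you how small a change you can resolve.

Where a tip has moved by more than that tracing error, report it as a real change in length. You do not need to repeat the series on another microscope or describe these values as lower bounds.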